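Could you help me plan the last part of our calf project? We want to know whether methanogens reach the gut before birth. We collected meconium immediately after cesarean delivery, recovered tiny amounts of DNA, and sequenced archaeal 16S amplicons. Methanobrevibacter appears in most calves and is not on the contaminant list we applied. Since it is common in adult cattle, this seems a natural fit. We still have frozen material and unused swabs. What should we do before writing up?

First, test whether your procedure supplies that signal. Extraction blanks can yield methanogens, and lists drawn mainly from bacterial research miss them, however appropriate they seem for cattle.

Re-extract the meconium alongside unused swabs and reagent blanks, preferably from the original lots. Sequence these, no-template reactions, and any delivery room controls with your archaeal primers, even without bands. Compare exact variants before filtering. Comparable representation in controls makes them possible contaminants. Recurrence only in meconium supports their presence there, but without collection controls, say that introduction during delivery remains possible.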